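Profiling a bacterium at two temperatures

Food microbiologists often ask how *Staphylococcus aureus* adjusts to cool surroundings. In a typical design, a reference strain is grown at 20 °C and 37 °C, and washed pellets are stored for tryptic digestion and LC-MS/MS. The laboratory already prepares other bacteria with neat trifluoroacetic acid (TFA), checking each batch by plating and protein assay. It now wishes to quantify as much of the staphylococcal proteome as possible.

Bead-beating is the starting method for this organism. Five minutes in TFA at 55 °C, although effective even for some other Gram-positive bacteria, may yield only about one peptide identification for every three obtainable mechanically. Routine batch checks miss the problem because killing can be complete and protein yield broadly normal. Only identifications from the organism itself validate the extraction.

To prepare a sample, heat about 2 OD units for 10 minutes at 95 °C in 500 µL of 2% SDS. Unheated, buffered 8 M urea is an alternative, as the buffer has comparatively little influence. Larger pellets should be split. Disrupt the suspension with 0.1 mm silica beads in three cycles of 45 seconds at 6.5 m/s, separated by 90-second rests. Recover the supernatant after 5 minutes at 10,000 × g, and establish inactivation independently.

Next, combine 20 µg of protein with 150 µg of magnetic SP3 beads in 70% ethanol. Rinse three times with 80% ethanol, then once with acetonitrile. Following reduction and alkylation, digest at 37 °C overnight using one part trypsin to fifty parts protein. Where SP3 is unavailable, urea extracts can be diluted to about 1.3 M and digested at 30 °C, at the cost of up to roughly twice as many missed cleavages.

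The size of the TFA deficit is not well established across strains or growth conditions. A laboratory preferring acid should therefore prepare one culture both ways in triplicate, with matched peptide loads and acquisition. Match-between-runs must be disabled because it can mask losses. The criteria are fully cleaved peptides, quantitative precision and coverage, defined as proteins with at least two peptides divided by protein-coding genes. TFA is acceptable when depth is comparable.

Stronger acid treatment is no assured remedy, since exceeding 2 minutes at 85 °C causes substantial hydrolysis. Any modified conditions require an unspecific search, in which about 94% or more of peptides should remain tryptic.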